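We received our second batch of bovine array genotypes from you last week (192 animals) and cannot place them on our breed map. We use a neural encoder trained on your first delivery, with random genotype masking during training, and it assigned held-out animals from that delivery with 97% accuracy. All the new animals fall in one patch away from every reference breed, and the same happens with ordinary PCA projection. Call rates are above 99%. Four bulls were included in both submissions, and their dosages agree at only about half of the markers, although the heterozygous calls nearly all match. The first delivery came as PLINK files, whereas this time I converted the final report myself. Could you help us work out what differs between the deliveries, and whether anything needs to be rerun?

The likeliest difference is which allele was counted, so nothing should need rerunning in the lab. Counting the opposite allele swaps dosages 0 and 2 but leaves heterozygotes unchanged. To confirm, cross-tabulate the four bulls' old and new dosages, where nearly all mismatches should be such swaps.

Please reconvert the report using the allele convention in the original .bim file (TOP, Forward or A/B), matching markers by name and order. Then force the counted alleles to match your training data with PLINK's --recode A and --recode-allele, because PLINK 1.9 otherwise counts each dataset's minor allele. Avoid flipping only the mismatches, which misses markers where all four bulls are heterozygous.

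The bulls should then agree above 99% and map correctly without retraining. If not, send us your script, .bim file and report header.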